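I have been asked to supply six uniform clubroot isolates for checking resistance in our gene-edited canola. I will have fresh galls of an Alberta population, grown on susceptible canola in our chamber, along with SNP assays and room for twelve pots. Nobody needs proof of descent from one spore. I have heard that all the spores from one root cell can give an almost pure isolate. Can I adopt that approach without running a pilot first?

Yes, I can, because this is the material in which it works. A washed cell from a fresh, chamber-grown Alberta gall usually gives an isolate with no more than about 1% mixed SNP calls, even if the gall is above 90%. I can expect ten or eleven of my twelve pots to take. Single spores would probably leave me with fewer, as they can fail more often than they succeed.

What I cannot skip is checking each product, since the odd isolate remains mixed. I will save parental tissue and find assays that detect both alleles in it. Then I will digest the gall with cellulase and pectolyase, pick unbroken cells full of spores, and rinse each until no stray spores are visible. Each cell gets vortexed with beads and goes onto three six-day-old susceptible seedlings in its own pot. Five weeks later, I will genotype the galls.

Sister isolates can belong to different races, so the edited lines should face all six. I will pick twelve cells, hand over six isolates that pass, and re-isolate if I fall short.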